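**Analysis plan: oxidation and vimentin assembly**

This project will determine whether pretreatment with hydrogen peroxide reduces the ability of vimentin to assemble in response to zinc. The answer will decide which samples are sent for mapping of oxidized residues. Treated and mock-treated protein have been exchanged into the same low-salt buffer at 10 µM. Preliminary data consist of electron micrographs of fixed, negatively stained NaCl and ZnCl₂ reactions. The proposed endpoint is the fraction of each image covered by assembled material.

**Primary readout.** Grid coverage will be used only to describe NaCl filaments. Large zinc bundles can be missing from grids, so untreated protein could appear inactive and conceal any inhibition. Zinc reactions will instead be formed and viewed on glass, without transfer or washing. We will mix 5 µL of protein with 5 µL of double-strength ZnCl₂, apply a coverslip, prevent drying, and score wide differential interference contrast fields for fibres after 15 minutes.

**Controls.** Zinc will first be titrated on mock-treated protein, including 500 µM and 2.5 mM. Blanks will omit either zinc or protein. Confocal imaging of reactions containing FITC-labelled vimentin will verify that the fibres contain protein.

**Quantification.** Parallel reactions will be centrifuged for 30 minutes at 100,000 × g. The sedimented fraction is P/(P + S), where P and S are band intensities from equivalent loads of pellet and supernatant.

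**Decision.** Samples with both fewer fibres and less sedimentation will proceed to mapping. Fibre shape will be descriptive only, because glass and mixing may affect it. Conclusions will not extend to cells, where free zinc is far lower.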